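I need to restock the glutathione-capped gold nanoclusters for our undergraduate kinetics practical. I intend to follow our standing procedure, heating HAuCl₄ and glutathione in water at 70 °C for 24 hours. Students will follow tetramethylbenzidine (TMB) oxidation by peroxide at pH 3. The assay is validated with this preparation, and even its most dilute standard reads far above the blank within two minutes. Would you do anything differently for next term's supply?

Heating gold salt with glutathione alone is the customary route, and its drawback is low catalytic activity. The mixture sits near pH 2, whereas growth at pH 10 gives clusters some 30 times faster with TMB. That matters when an assay is short of sensitivity. Yours is validated and has plenty of signal at its lowest standard, so a faster catalyst would only oblige you to rework the dilutions and timings.

Prepare the new stock with the same amounts, heating and cleanup as before. Make enough for the whole term, so that every class works with the same material. Before the first session, run a cluster-free blank and the full set of standards at 652 nm, and confirm that the initial rates fall within your existing acceptance range. Keep the students' buffer at pH 3, because the clusters lose activity at neutral pH.

If the batch passes that ordinary check, divide it into aliquots and use it. Leave the standing procedure as it is.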